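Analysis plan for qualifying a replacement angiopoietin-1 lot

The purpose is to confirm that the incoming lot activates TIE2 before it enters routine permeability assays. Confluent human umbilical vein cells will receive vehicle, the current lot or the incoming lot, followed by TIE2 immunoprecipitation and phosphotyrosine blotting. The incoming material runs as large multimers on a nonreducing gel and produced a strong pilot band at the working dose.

Use the planned blot as the deciding assay. Divide phosphotyrosine intensity by total TIE2 for each lane, express the result relative to vehicle, and confirm activity if a clear increase repeats in three independent experiments.

Imaging the phospho-to-total ratio at cell contacts becomes necessary when a feeble or poorly assembled ligand appears negative, because a small junctional response can be lost in the lysate. This lot is multimeric and already gives a strong bulk signal. Densitometry is therefore sufficient, and no microscopy is scheduled.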